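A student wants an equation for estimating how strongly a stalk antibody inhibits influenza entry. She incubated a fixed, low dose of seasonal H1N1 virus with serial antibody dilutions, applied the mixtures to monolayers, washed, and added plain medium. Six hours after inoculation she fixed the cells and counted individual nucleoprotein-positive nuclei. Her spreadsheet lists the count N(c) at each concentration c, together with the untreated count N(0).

Most people would simply normalize to untreated wells, and here that is correct. A multicellular focus count equals V × e(c) × s(c), where V is the infectious input, e the entry probability and s the probability of sufficient spread. Stalk antibodies can act mainly on s, which is why focus assays need them in the overlay. Counting single nuclei at six hours requires no spread, so N(c) = V × e(c). Hence 100 × (1 − N(c)/N(0)) is percent entry inhibition. She should keep her preincubation and fit this against log c.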